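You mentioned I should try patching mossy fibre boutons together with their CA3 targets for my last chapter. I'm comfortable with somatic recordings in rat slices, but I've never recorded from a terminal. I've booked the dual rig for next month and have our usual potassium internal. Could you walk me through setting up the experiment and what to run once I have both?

Start with bouton-attached stimulation, which preserves release. Cut 300 to 350 µm slices from roughly three-week-old rats in ice-cold sucrose solution. Your internal will do, ideally with about 0.1 mM EGTA and Alexa 488 presynaptically.

Hold a CA3 cell at −70 mV and search its proximal apical dendrite for 3 to 5 µm boutons. Seal with a 10 to 15 MΩ pipette, using little pressure. Give 0.1 ms pulses, increasing towards 800 mV until action currents appear. Break in only when you need presynaptic voltage control. If you do, watch the bouton's raw holding current, since after seal loss long positive steps could eject potassium onto the dendrite and mimic a slow response.

Run single spikes every 20 seconds, 50 ms pairs, then short 50 Hz trains, expecting strong facilitation. Finish with 1 µM DCG-IV, which should suppress transmission.

Spend week one on boutons alone, since pairs are scarce, and follow Vandael and colleagues' 2021 Nature Protocols paper.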